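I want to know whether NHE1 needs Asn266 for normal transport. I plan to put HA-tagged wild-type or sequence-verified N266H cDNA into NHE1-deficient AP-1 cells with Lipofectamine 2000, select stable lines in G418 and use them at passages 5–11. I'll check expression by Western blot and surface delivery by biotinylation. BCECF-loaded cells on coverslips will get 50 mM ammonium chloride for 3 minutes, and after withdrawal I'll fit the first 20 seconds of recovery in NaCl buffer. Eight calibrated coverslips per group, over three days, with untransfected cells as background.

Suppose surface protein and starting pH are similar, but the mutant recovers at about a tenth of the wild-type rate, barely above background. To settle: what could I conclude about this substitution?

Let's ask what separates our two lines besides the substitution. Surface protein and starting pH are matched, which removes the main alternatives of poor delivery and a weaker acid stimulus.

Selection and passaging could still leave the lines with different buffering or background acid transport. Buffering wouldn't cancel, because our slope is proton flux divided by buffering capacity. But we would need about ten times the buffering in the mutant to explain this result, and lines from one parent are likely to differ by tens of percent. Such a change would also be hard to reconcile with the same ammonium pulse giving the same starting pH. Background transport is small in AP-1 cells, and an unrelated defect that nearly silences a surface-delivered exchanger is far less likely than an effect of the mutation.

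We can conclude that N266H severely impairs NHE1 transport under these conditions, without an expression or trafficking defect to account for it. The mutant retains at most about a tenth of wild-type activity, and less after background subtraction. That supports an important role for Asn266, although histidine alone cannot tell us whether asparagine is uniquely required, or whether ion binding, conformational cycling or pH sensing is affected.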